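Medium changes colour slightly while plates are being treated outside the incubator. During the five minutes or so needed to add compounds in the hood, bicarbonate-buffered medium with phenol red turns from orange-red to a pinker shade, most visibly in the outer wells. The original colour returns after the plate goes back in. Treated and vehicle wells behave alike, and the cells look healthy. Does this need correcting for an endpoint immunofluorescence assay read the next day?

No, this doesn't need correcting. Bicarbonate-buffered medium loses carbon dioxide in room air, so the pH rises a little and the phenol red turns pinker. The outer wells tend to show it first because they exchange gas most readily, and the colour returns as the medium re-equilibrates in the incubator.

A five-minute shift like this is part of ordinary cell handling and is very unlikely to affect staining the next day, particularly as the cells look healthy and your vehicle wells get the same exposure.

Carry on as you are, taking out one plate at a time and keeping the lid on between additions. Having the compound dilutions ready beforehand keeps the timing similar across plates. If handling ever stretches to 20 or 30 minutes, or you move to a pH-sensitive readout taken just after dosing, adding 10 to 25 mM HEPES would be worthwhile.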